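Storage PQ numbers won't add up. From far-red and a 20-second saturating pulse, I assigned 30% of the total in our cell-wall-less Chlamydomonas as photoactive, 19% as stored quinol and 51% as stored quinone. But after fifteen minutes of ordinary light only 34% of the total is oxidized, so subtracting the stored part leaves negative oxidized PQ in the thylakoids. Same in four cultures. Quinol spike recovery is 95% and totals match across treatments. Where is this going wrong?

My best bet is that storage isn't constant, so the subtraction fails. Ordinary light gives 66% quinol, while your supposed maximum gives 49%. In Chlamydomonas, minutes of moderate light can reduce more PQ than a brief saturating pulse. The pulse captures only the rapidly accessible pool, and over longer times quinol probably exchanges with stored PQ, leaving the total unchanged. That mechanism isn't certain.

Report 66% of total PQ reduced, with both references. Your normalized value, 100 × (66 − 19)/(49 − 19), is about 157%. Keep it uncapped, as an index rather than a literal thylakoid percentage.

The other candidate is that your pulse isn't capturing a fully reduced pool. PSI keeps draining the pool during a pulse, and quinol reoxidizes within seconds afterwards. Your spike wouldn't reveal losses inside living cells. Quench directly into cold solvent with the light still on, without pelleting, and use a thin suspension. Try adding about 5 µM DBMIB a minute before the pulse to block outflow, with a blank because it is itself a quinone.

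If DBMIB leaves 34% or less oxidized, the pulse was the problem. If it agrees with your original pulse, sample through the fifteen minutes, looking for a gradual climb past 49%. Also measure both endpoints before and after, checking far-red against far-red plus 10 to 20 µM DCMU. If the quinol remaining with DCMU rises, that supports a change in storage.

Don't validate against fluorescence 1 − qL, which can stay near zero despite strong PQ reduction.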